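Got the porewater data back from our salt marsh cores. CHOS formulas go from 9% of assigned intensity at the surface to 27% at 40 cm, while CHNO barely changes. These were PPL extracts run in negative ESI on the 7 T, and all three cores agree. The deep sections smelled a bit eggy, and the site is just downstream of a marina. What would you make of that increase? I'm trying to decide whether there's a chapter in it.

My best bet is sulfurization, where sulfide and polysulfides from sulfate reduction react with dissolved organic matter. The smell, the agreement between cores and the steady CHNO all fit. There could well be a chapter, especially if you can show which compounds react, since the process itself is well known.

I'd work through it in this order:

1. Check for marina surfactants. Look for alkylbenzene sulfonates at m/z 297.153, 311.169, 325.184 and 339.200, then recalculate without them and any blank peaks. An increase spread over hundreds of formulas favors sulfurization.

2. Look for precursor and product pairs. Deep CHOS formulas should match shallower CHO formulas plus H2S (33.988 Da), allowing for water loss or oxidation. Check the stronger assignments with 34S. If those partners run low, fragment a few peaks and search the unfiltered mass differences for losses containing P, Cl or F, since even a symmetrical CHOS peak may hide unresolved ions with those elements.

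3. Measure sulfide, sulfate, chloride and DOC on fresh cores. Rising sulfide and falling sulfate relative to chloride would support the mechanism. Fix sulfide aliquots immediately with zinc acetate.

4. Measure bulk S/C on the extracts, because tripled ESI intensity needn't mean tripled organic sulfur.

Sulfurization can also happen in the bottle, so compare your original handling with a split filtered under nitrogen, then promptly acidified and purged.

To round out the chapter, incubate surface porewater anoxically with sulfide and polysulfide for a few weeks, alongside an unamended control, and see whether your deep formulas appear.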